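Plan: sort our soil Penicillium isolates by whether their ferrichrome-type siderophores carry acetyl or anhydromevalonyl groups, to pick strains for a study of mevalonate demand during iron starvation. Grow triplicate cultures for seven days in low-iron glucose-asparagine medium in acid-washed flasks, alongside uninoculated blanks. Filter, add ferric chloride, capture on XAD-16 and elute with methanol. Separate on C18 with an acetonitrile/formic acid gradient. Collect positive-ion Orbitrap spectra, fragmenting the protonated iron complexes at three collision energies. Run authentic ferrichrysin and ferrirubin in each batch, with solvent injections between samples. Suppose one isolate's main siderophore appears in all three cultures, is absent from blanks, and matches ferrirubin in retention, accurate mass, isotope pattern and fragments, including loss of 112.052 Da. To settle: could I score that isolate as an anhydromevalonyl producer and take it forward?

The call we need to make concerns the type of acyl group, so let's ask whether anything could match ferrirubin this closely while lacking anhydromevalonyl. Ferrichrysin and ferrirubin share a peptide ring, but one carries three acetyl groups and the other three anhydromevalonyl groups. That separates them by about 210 Da, so we could hardly confuse them. The loss of 112.052 Da fits C6H8O2, as expected from an anhydromevalonyl residue. Alone it gives only a formula, but here the intact mass, retention and remaining fragments all agree with an authentic standard.

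An isomer is the strongest objection. Ferrirhodin has the same formula as ferrirubin, with cis rather than trans double bonds in its acyl groups, and could fragment almost identically. Without that standard, we have not shown that our gradient separates the pair. However, both carry anhydromevalonyl groups made from mevalonate, so we would have the wrong compound name and still choose the right strain. Coprogens and fusarinines contain related residues, but their intact masses differ, as do those of ferrichromes with mixed acetyl and anhydromevalonyl groups.

We should also consider that the sample has been through culture, iron addition and resin, while the standard has not. None of the extraction steps could plausibly turn an acetyl group into anhydromevalonyl. Resin recovery and ionization might favour the more hydrophobic compound and exaggerate its share, but that would matter for measuring proportions, and we are scoring production. Medium contamination and carryover from the standard are poor explanations, given clean blanks, intervening solvent injections and a major peak in all three cultures. Glucose and asparagine also supply no ready-made mevalonate, so the fungus must have built the group itself.

I would score this isolate as an anhydromevalonyl producer and take it forward as planned. I am confident that the risk of misclassification is low, because the main remaining uncertainty, the double-bond geometry, does not change whether the siderophore draws on mevalonate.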